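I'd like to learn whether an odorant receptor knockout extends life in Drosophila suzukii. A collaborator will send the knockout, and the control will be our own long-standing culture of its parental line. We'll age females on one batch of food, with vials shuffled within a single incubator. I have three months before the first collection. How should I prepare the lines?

Most people would worry about temperature differences, but shuffling within one incubator takes care of those.

What catches my eye is a nominally matched pair with separate histories. Lines kept apart accumulate differences that are then blamed on the intended one. Virologists meet this when a mutant and its repaired control are both correct at the target gene, yet differ by many mutations elsewhere.

Your pair may have diverged in infections as well as sequence. In D. melanogaster, Nora virus commonly persists without symptoms and probably shortens life enough for an infected control to make a mutant seem 30–60% longer-lived. I can only suspect the same in suzukii, but it would hand you a false longevity gene.

Screen three-week-old flies of both lines now by RT-qPCR for Nora and other viruses known from your species, and be ready to postpone collection, since cleaning plus thorough backcrossing will probably take more than three months. If either is positive, bleach embryos from both. Try 3% for three minutes with two one-minute rinses, checking that they hatch. Let fresh food restore the bacteria, and don't share used food from untested flies, even your control. Retest after two generations, flip clean lines separately, and check each aged cohort for returning infection.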